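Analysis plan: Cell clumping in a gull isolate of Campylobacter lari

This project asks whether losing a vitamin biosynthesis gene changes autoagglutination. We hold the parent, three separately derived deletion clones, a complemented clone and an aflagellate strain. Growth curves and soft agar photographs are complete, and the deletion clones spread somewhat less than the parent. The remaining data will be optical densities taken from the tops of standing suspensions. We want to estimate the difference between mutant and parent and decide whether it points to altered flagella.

Settling depends on the suspending liquid as well as on the cells, so strains with unequal flagellation can give equal readings. In C. jejuni, a partial defect can go unseen in both PBS and plain Mueller-Hinton (MH) broth yet appear at 24 hours in MH with 0.002% Tween-20. We will therefore not rely on the customary PBS comparison alone. The evidence is limited to one gene in that species, so our pilot must establish whether the recipe suits C. lari.

1. We will test every strain in PBS, plain MH and MH with 0.002% Tween-20. This is the most important design choice. All three deletion clones will be included, since phase variation could mislead us in any one.
2. Overnight growth from MH agar will be adjusted to OD600 1.0, with 5 mL in each of three glass tubes per condition. Detergent tubes will receive 10 µL of 1% stock.
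3. The top 1 mL will be removed immediately and read against its own medium. Tubes will then stand untouched in air at room temperature, with further 1 mL samples taken at 24 and 48 hours.
4. Each tube's percent autoagglutination will be 100 × (baseline OD − later OD) / baseline OD.
5. The primary contrast will be mutant minus parent at 24 hours, calculated separately for each medium. A difference that fades by 48 hours will suggest slower agglutination. If both strains clear by 24 hours, we will add separate tubes for earlier readings.
6. We will then lock the medium and time, confirm with fresh cultures, and report every condition piloted.
7. We will check the interpretation using the complemented clone, flagellar counts by electron microscopy and swimming in 0.4% MH agar. The agar is specified because other media can change the swimming comparison.

The parent must settle and the aflagellate strain must remain suspended, although this does not establish sensitivity to intermediate defects. A null result in one medium will not be reported as evidence of normal flagella.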